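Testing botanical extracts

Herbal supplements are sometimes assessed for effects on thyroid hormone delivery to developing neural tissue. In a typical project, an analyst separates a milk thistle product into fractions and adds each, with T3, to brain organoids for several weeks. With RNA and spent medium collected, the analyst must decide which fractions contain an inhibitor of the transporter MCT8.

Selecting fractions that lower T3-responsive transcripts can miss the active ones. Given chronically with T3, the MCT8 blocker silychristin can raise those transcripts above T3 alone, as deiodinase inhibition does. Instead, select fractions that reduce T3 depletion, calculated as 1 − (medium T3 with organoids / medium T3 without), while leaving tissue healthy. Then measure 3,3′-T2 and 3′-T1. If T2 / (T2 + T1) stays near the T3-only value, suspect transport inhibition. If it climbs sharply, suspect deiodinase inhibition. Evidence remains limited, so confirm both patterns with pure silychristin and iopanoic acid.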